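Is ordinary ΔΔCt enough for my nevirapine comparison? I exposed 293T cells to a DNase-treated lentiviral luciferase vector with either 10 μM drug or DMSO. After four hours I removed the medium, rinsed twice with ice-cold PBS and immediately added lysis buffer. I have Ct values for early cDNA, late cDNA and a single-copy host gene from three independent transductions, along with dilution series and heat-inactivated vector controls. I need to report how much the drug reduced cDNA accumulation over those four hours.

Best answer: Each Ct reflects the DNA present when the cells were lysed. During your incubation, incoming particles copied their RNA into DNA, and nevirapine slowed that copying in the treated wells. Lysis ended the process, leaving a record of what had accumulated under each condition.

Drug removal complicates matters when cells are returned to culture and assumed to resume synthesis at once. After a dose and duration like yours, cDNA production can remain low for hours, and recovery has to be measured. Your cells went directly from a cold rinse into lysis buffer. There was no recovery period, so the ordinary endpoint calculation is right.

1. Check from the dilution series that the vector and host assays have similar efficiencies, close to 100%. If they differ, use standard curves to calculate copy numbers.
2. Confirm that the heat-inactivated controls give much less signal than the DMSO samples. If treated samples approach that background, report their inhibition as a lower bound.
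3. Average the technical replicates. For each sample and vector target, calculate ΔCt = Ct(vector) − Ct(host).
4. Within each transduction, calculate ΔΔCt = ΔCt(nevirapine) − ΔCt(DMSO). Pairing with the matching control matters because vector input can vary between runs.
5. Calculate the mean and confidence interval across the three transductions on the ΔΔCt scale.
6. Convert the mean and both limits to the fraction remaining with 2^(−ΔΔCt). Percent reduction is 100 × (1 − fraction remaining).

Report early and late products separately. The late target will usually show stronger inhibition, because making a longer product gives the drug more opportunities to interrupt synthesis. Late copies may also be fairly scarce at four hours, so check that they fall within your assay's quantifiable range.

Describe the result as the reduction in cDNA accumulated during four hours of exposure. Your existing samples are sufficient for that claim.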